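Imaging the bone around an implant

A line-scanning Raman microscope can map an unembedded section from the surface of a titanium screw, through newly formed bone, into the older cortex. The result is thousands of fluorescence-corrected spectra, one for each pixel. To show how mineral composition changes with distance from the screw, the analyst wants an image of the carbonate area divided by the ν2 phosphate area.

A fixed integration window can create a false gradient in this image. Bone matrix has a shoulder near 393 cm⁻¹ that enlarges the denominator, especially in young, weakly mineralised tissue. Placing a baseline point on it removes true phosphate instead.

Subtract any remaining background using anchors at 370–378 and 495–505 cm⁻¹. Average the bone pixels and model 375–500 cm⁻¹ with five non-negative Gaussians: one organic, bounded to 388–397 cm⁻¹, and four phosphate, started near 420, 430, 450 and 460 cm⁻¹ and kept too narrow to cover the shoulder. Refit every pixel with positions and widths nearly fixed. Build the denominator from the four phosphate components alone, each contributing 1.0645 × height × full width at half maximum.

Validation across instruments is lacking, so confirm that the organic image resembles the amide III image and that residuals are flat at 380–410 cm⁻¹. If pixels are too noisy to fit reproducibly, use the 410–460 cm⁻¹ area above the same baseline and state that it still includes some matrix signal.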